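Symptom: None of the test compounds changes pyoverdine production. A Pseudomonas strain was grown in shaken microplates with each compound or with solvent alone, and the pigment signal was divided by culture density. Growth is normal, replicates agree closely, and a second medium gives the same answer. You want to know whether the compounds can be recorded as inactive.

Retest in flasks first. Even shaken wells can run short of oxygen, which may suppress control production and hide substantial inhibition. Changing the medium leaves the vessel untested.

Grow 5 mL cultures in 50 mL Erlenmeyer flasks at about 180 rpm, testing every compound at the highest screened concentration that permits normal growth. Run matched plates, with solvent controls and at least three biological replicates per format. Compare the treated-to-control ratios of density-normalized pyoverdine, with confidence intervals. Without this check, report only that no effect was detected in microplate cultures.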